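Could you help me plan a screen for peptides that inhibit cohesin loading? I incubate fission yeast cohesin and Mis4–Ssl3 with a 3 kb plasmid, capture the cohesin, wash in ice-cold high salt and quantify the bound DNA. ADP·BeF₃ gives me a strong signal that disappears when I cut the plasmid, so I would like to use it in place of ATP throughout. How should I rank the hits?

First establish what that signal represents, or you may rank inhibitors of the wrong step. Without hydrolysis, cohesin and its loader stall in a gripping intermediate that already surrounds DNA. Like loaded cohesin, it survives cold salt and releases cut plasmid.

Split washed beads from ATP and analog reactions. Hold half at 32°C for 60 minutes in nucleotide-free buffer with 500–750 mM NaCl, and half on ice. Warming should bring the analog signal toward background while largely sparing the ATP signal. If so, screen with ATP and rank peptides by how much they reduce the DNA surviving that hour.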